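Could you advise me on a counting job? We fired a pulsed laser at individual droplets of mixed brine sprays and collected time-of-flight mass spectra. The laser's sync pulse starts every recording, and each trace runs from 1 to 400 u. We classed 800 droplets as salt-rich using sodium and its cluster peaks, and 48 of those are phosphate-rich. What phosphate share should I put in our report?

A time-of-flight trace contains only ions that arrive after recording begins. When arriving Na⁺ starts the recording, that line is lost, and phosphate-rich particles can fall out of the salt-rich class while chloride- and carbonate-rich ones stay recognizable by their clusters. One would then compare subtypes only among complete traces.

Your laser starts every recording, so sodium is always captured and this loss cannot occur. Use all 800 spectra. Report p = 48/800 = 6.0%, with a standard error of √[p(1−p)/800], or about 0.8 percentage points.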